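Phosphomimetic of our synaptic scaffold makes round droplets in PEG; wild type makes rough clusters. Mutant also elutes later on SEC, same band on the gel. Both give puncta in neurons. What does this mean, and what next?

Most likely the added charge weakens self-association. Wild type sticks tightly enough to arrest as clusters, while the mutant's contacts exchange fast enough to make a liquid. Later elution fits a smaller oligomer, though a more compact shape or interaction with the column could also explain it. Puncta in neurons don't distinguish the two, since both proteins may simply bind synaptic partners, and wild type may be phosphorylated there.

I'd first run SEC-MALS or mass photometry on both at matched concentrations. A lower mutant mass supports weaker oligomerisation, while equal masses point to shape or column effects. Check A260/A280 too, and whether wild type elutes near the void, since contamination or aggregation could mimic this.

Then compare freshly spun proteins at 100 to 500 mM salt and 0 to 5% PEG, scoring fusion and FRAP at a fixed time. If wild type rounds up with more salt or less PEG, that supports overly strong interactions. If it stays rough and is a large, stable oligomer, PEG may be clumping intact assemblies. Try dissociating them first with the lowest urea concentration that works, keeping it in the assay and checking by circular dichroism that the core stays folded. This may fail, as many scaffolds need oligomerisation to condense. If you know the kinase, phosphorylate wild type and reverse it with phosphatase, because mimetics are imperfect.

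In neurons, compare FRAP and synaptic enrichment of wild type, mimetic and an alanine mutant at near-endogenous levels, ideally with the native protein depleted so that mixed oligomers don't hide a difference. The prediction is faster exchange for the mimetic.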